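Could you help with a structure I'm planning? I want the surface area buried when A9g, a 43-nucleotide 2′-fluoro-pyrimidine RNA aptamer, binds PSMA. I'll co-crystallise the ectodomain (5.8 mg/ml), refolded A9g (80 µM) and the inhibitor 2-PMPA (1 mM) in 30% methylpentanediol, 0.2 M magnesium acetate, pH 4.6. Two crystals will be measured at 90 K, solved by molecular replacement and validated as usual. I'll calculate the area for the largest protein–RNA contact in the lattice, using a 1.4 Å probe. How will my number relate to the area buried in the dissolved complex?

I picture A9g arriving folded among PSMA subunits at roughly 65 µM, far above its nanomolar-range dissociation constant. It should occupy its preferred site long before crystals nucleate, so the lattice grows from existing complexes. Neighbours then touch its exposed surfaces. Could one of those contacts be the largest? Packing patches typically bury a few hundred square ångströms per side, against roughly a thousand for a specific aptamer site. An unusually large packing patch would have to coincide with an unusually small binding site, which seems unlikely.

While it waits, the RNA experiences acid, magnesium and methylpentanediol. These could weaken binding or shift a loop, but the high concentrations leave ample margin, and magnesium supports the fold. The small 2-PMPA sits deep in the active site, where it is unlikely to relocate a surface-bound RNA. Cooling then tightens the structure slightly and freezes mobile edge contacts, probably changing the area by only a few percent.

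I would expect your number to approximate the area buried in solution well, to roughly 10–20%, with the uncertainty mainly at the flexible rim. Calculate it per aptamer against the complete PSMA dimer, and state whether you report total buried area or half of it.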